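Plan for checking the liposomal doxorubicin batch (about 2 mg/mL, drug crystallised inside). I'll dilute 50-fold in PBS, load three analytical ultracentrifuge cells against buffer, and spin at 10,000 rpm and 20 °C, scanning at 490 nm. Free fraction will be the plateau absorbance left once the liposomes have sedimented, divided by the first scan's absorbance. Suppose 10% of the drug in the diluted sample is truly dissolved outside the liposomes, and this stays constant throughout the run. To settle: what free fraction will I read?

The first scan mostly measures stacked, crystallised doxorubicin, whereas the plateau measures dilute, dissolved drug. Stacking weakens and reshapes the visible absorption band, so the two forms do not absorb equally at 490 nm. A 50-fold dilution leaves the crystals intact, and the difference does not cancel because it affects only the denominator.

As a rough estimate, encapsulated drug might absorb 70 to 80% as strongly as free drug. Taking 75%, I would read 10/(10 + 90 × 0.75), or about 13%. Liposome scattering adds to the first scan and pushes the other way, but probably offsets only part of this, since the drug itself gives an absorbance of roughly 0.6.

I should therefore expect a modest overestimate, roughly 11 to 14%. That would do for spotting gross leakage, but could wrongly fail a batch near a 10% limit. For an accurate fraction, I'll convert the plateau to concentration using free doxorubicin standards in PBS, then divide by total drug measured in a fully dissolved aliquot against matched standards.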